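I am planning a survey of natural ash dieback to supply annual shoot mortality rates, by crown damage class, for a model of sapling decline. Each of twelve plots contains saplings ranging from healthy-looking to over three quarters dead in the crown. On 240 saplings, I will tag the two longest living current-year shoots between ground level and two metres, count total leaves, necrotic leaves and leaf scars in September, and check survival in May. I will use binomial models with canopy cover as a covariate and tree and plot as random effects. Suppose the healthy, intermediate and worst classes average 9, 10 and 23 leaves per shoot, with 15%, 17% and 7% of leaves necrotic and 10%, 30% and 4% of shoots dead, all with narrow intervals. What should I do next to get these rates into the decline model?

Taken directly, these rates would tell your model that a sapling's shoots become safer once most of its crown has died. Narrow intervals make chance an unlikely explanation. Every plot contains the full range of damage and you adjust for canopy cover, so site differences are also unlikely to produce a fall from 30% to 4%.

The leaf counts are more revealing. Shoots in the worst class carry 23 leaves against nine or ten elsewhere, which suggests a different kind of shoot. Multiplying the averages gives roughly 1.4, 1.7 and 1.6 necrotic leaves per shoot, so their low percentage could reflect extra foliage with just as much infection. Early shedding might hide some diseased leaves, which your scar counts can show, but it would not explain why these shoots have twice as many.

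When an ash crown dies back, dormant buds lower down are released, and the surviving roots support vigorous sprouts from the stem and base. Choosing the two longest living shoots below two metres would favour exactly those sprouts, while on healthier trees it would mostly select ordinary branch growth. The sprouts may really survive their first winter well, perhaps because they are vigorous or lie far from established crown lesions. Your 4% could thus be accurate for the best regrowth while saying little about the remaining crown. Applied to whole saplings, it would probably make badly damaged trees persist or recover too readily. I think this is the likeliest explanation, although leaf counts alone cannot establish shoot origin.

Hold the rates out of the model for now, and return to the tagged saplings to classify shoots as ordinary crown growth or regrowth, counting both types on each tree. Relabelling alone cannot remove the preference for long shoots, so in September tag a random sample of each type, including any above two metres, and follow it for a full year. Then estimate mortality by damage class and shoot type, and enter those rates weighted by each type's abundance.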